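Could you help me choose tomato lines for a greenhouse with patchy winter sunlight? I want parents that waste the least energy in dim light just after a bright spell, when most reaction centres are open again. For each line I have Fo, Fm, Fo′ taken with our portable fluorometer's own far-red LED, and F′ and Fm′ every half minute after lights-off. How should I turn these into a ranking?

Calibrate the fluorometer before ranking anything. Its far-red can boost the measuring light, raising Fo′ and making wasteful lines look efficient. Toggle far-red on inert fluorescent plastic at your settings, and divide Fo′ by the on/off ratio. Remove the photosystem I background from all signals, then rank on open-centre quenching, (Fo/Fo′ − 1) × Fm/Fo, lowest first.

Confirm each leaf by plotting Fm/F′ − 1 against Fm/Fm′ − 1 once centres have reopened. Each pair is almost simultaneous, and the slope should reproduce your open-centre value divided by Fm/Fm′ − 1.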